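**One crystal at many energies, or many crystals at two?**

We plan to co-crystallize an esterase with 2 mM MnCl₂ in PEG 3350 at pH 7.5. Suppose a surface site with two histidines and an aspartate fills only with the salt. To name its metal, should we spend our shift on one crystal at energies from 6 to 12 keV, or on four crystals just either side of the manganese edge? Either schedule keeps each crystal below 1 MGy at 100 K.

**Best answer**

Radiation damage is the usual objection to reusing a crystal, but your dose is low enough that it shouldn't decide this.

What matters is that the second schedule looks only for the thing you put in. When an additive binds weakly, a trace of something that binds tightly may share its site, and a test for the additive still comes out positive. Repeating the test repeats the omission.

Here the likely rival is zinc from reagents, labware or the protein itself. It can even dominate a site that needs MnCl₂ to fill, probably because it holds histidines and carboxylates more firmly. A half-zinc site still gives about a threefold jump across the manganese edge, so four crystals could agree beautifully while you overstate the manganese.

Take the first option, because confirming manganese doesn't exclude zinc. Start with emission spectra at about 12 keV from crystals grown with and without the salt. Scan the edge of every metal seen, and zinc regardless. Then, on one crystal, collect anomalous data at 6.50 and 6.60 keV for manganese and 9.60 and 9.70 keV for zinc, adding 7.07 and 7.17 keV if iron appears. Calculate the maps with common phases and resolution, and normalize the site peak to well-ordered sulfurs. If it jumps at more than one edge, report a mixed site.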